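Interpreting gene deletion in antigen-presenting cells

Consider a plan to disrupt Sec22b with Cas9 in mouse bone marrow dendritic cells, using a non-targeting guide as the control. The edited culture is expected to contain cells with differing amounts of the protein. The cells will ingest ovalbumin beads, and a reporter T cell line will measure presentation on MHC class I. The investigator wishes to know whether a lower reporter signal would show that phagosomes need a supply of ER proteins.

Removing a trafficking protein tests every route that depends on it. Before one route is singled out, others capable of producing the same phenotype need to be examined.

For Sec22b, the warning comes from RNA interference. The hairpin TRCN0000115089 leaves GM-CSF-grown mouse marrow dendritic cells with almost no peripheral IRAP or syntaxin 6 staining. These are storage endosome markers, and their loss goes undetected by TAP and LAMP stains, which remain normal. Deleting IRAP alone accelerates phagosome maturation and reduces cross-presentation without blocking ER protein delivery. It is not established that Sec22b knockout causes the same marker loss, so edited cells require their own measurement.

Label edited and control cultures for Sec22b paired with each marker. Collect confocal images at a single, unsaturated setting, and plot marker intensity against Sec22b intensity cell by cell. A mixed culture is useful here, because it places depleted and undepleted cells side by side.

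Preservation of both markers in depleted cells makes this alternative unlikely. Where either drops sharply, the investigator reports an effect of editing and reserves the ER explanation until separate evidence supports it.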